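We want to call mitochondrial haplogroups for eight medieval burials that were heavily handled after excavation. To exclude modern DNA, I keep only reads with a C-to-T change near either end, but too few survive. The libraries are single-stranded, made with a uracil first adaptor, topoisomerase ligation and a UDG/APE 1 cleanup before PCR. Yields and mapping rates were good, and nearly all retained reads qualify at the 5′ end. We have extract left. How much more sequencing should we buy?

Remake one library before buying more, because your filter is probably working from only one end. Single-stranded libraries should show C-to-T at both. UDG attacks sample uracils as well as dimers, and even after copying it can remove the 3′ signal without hurting yield or mapping. Deeper sequencing will not restore that signal.

Get a short, HPLC-purified, 5′-phosphorylated first adaptor whose uracil is replaced by the abasic analogue dSpacer. Ligate it to leftover extract, copy with Taq, add the second adaptor and purify. Skip both cleanup enzymes, fill the nick in the PCR mix for five minutes at 72°C, then denature and amplify with a polymerase that accepts uracil. Run a blank and an input dilution series, since dimers escape more easily this way at very low input.

Compare shallow reads with the old library, plotting each end separately. This check matters because the effect is only thinly documented. If 3′ C-to-T returns, rebuild the other seven. Then budget sequencing from the new fraction of unique mitochondrial reads passing your filter, and call haplogroups from those reads.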